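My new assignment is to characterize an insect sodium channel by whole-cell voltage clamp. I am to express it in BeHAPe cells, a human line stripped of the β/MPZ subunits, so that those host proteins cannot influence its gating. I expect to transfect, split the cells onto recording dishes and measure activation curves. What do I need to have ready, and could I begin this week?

I cannot begin recording this week unless conditioned medium is already on hand. If I resuspend BeHAPe cells in fresh medium as I would other cells, they will bleb and be useless for patching. In conditioned medium they remain smooth. I need a culture of them grown to confluence in IMDM with 10% fetal calf serum, then kept one week longer. Its medium, filtered at 0.22 µm and chilled, will serve for washing, resuspending and replating. I will handle the cells gently, allow for slow data collection and postpone transfection until that bottle is ready.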